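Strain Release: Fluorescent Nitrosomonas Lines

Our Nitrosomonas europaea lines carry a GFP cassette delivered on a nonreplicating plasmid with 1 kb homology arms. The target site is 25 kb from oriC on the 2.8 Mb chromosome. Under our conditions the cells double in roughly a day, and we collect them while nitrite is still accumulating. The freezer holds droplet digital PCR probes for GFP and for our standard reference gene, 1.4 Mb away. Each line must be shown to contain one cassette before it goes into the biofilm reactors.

The cassette sits almost at the origin, while the standard reference is on the opposite side of the chromosome. In growing cells, one copy therefore reads about 2^(C/τ), where C is replication time and τ is doubling time. A day-long doubling offers no protection, because replication may occupy much of that day. A correct line could read around 1.5 and be blamed for retaining plasmid.

1. Design a reference assay in a single-copy gene within about 10 kb of the cassette. This step matters most, because the two loci will be copied almost simultaneously. Stay outside the arms and all vector sequence, or retained plasmid would raise both signals.
2. Harvest replicate cultures of each line and wild type at the same growth stage, so that their replication states are comparable. Do not rely on aging the cultures, since old cells can still hold partly copied chromosomes.
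3. Run GFP and the neighbor in duplex. For each channel, calculate λ = −ln(negative droplets/total droplets), which accounts for droplets holding several templates. Record λ_GFP/λ_neighbor as the copy number.
4. Run the native insertion site against the neighbor in wild type to establish how one copy reads. About 1.0–1.2 is a provisional expectation, with wider scatter when DNA is scarce.
5. Run neighbor/standard reference in wild type and each line. This measures the positional bias, which a calculation from another species' fork speed could badly underestimate. Evidence on its size in slow growers is thin, so use our own values.
6. Divide any GFP/standard result by neighbor/standard from the same extract. A fixed factor is unsafe because the bias may change between harvests.
7. Score one copy when GFP/neighbor matches the baseline and neighbor/standard is similar in line and wild type. If GFP/neighbor is reproducibly higher, test for backbone and extra insertions.
8. Confirm by PCR across the whole locus or sequencing before release, because counting does not establish structure.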